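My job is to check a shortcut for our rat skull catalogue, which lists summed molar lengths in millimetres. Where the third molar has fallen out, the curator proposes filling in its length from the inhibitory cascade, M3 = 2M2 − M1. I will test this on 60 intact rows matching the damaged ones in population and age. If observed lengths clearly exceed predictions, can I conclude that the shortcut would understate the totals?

The obvious worry is that intact jaws represent different animals from damaged ones, but these are matched for population and age.

I do notice that I'm relying on one metric. An interval says nothing about metrics left untried, which matters whenever several could stand for the thing being claimed. With molars, a third tooth can be above the cascade's prediction in length and below it in area, so "larger than predicted" can be a fragile statement.

Could area stand for what I'm claiming, though? The catalogue entry is a sum of lengths. These teeth might well fall short in area, and that would not change an entry by a hundredth of a millimetre.

I'll measure lengths alone, subtract predicted from observed for each row, and bootstrap a 95% interval for the mean. If it lies above zero, I'll tell the curator that the shortcut understates the totals on average, and by how much.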